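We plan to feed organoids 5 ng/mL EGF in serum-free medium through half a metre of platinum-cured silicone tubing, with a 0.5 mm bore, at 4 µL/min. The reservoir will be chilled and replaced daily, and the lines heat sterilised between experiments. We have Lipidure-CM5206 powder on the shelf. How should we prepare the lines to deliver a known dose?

Decay in the reservoir is the familiar worry, but chilling and daily replacement should handle it. I'd think harder about how to make a coating stay on rubber with which it doesn't react. A solvent that leaves the rubber unswollen probably leaves the coating perched on it, while one that expands it can let chains enter and become caught.

Your tubing is a close relative of moulded PDMS, with plenty of wall per microlitre. I suspect that the obvious ethanol flush would leave it taking up EGF, making your organoids seem unresponsive.

In PDMS channels, Lipidure from pure ethanol can leave albumin adsorption much like that on untreated walls. At 0.5 wt% in 1:9 (v/v) ethanol/chloroform, it gives blocking that survives ethanol washing and heat sterilisation. Tubing contains fillers and may behave differently, so try that recipe on offcuts. Fill and drain them briefly in a hood using a glass syringe, then dry until their size recovers and their mass is constant. After sterilising and rinsing, compare EGF recovery through full lengths of untreated, ethanol-coated and mixture-coated tubing at your working dose and flow. Adopt the mixture if it brings the outlet concentration acceptably close to the inlet's.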